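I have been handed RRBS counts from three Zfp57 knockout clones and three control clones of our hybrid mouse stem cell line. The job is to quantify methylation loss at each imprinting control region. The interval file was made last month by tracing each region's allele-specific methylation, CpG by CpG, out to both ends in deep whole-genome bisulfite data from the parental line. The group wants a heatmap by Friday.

My first question is whether overlapping with this file could throw away real signal. That happens when coordinates come from an approximate catalogue, which may break one region into pieces or end it early. RRBS coverage can then fall in a gap or flank, and I would need to look there and adjust the intervals before scoring.

These intervals, though, were mapped in the very line the clones came from, using data that followed the parental difference to its ends. The surrounding DNA has already been examined more completely than RRBS allows. I have no reason to redraw anything, so I will use an ordinary overlap.

I will keep CpGs inside the supplied intervals with at least 20 reads in all six clones. For each, I will compute 100 × methylated reads / total reads, then average by region and clone without selecting on significance. I expect controls near 50% and will flag any region where they have already lost methylation. The heatmap will carry CpG counts, and regions with no qualifying sites will be marked as unassessable.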